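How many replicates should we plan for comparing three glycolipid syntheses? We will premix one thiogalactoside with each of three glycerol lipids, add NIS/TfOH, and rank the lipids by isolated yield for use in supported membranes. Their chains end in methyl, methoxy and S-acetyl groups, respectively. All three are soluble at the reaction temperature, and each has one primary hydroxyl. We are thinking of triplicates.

With lipids one usually fears precipitation, but yours stay dissolved.

Look instead at the fact that only one member of the set shares an element with the activator's intended target. A reagent that strays onto that second site penalises the same member every time, and replication merely makes the bias look convincing.

That member is your S-acetyl lipid. Sugar acceptors bearing a remote thioester can give almost no product when promoter is added to the premixed partners, probably because it attacks their sulfur along with the donor's. The evidence is thin, and for lipids this remains a suspicion. If it holds, you would rank that lipid last and discard it over an avoidable choice of procedure.

Since the thioester may not be a spectator, settle the order of addition before the replicate count. Run two small couplings with that lipid, one as planned and one with the promoter consumed first. For the latter, give the donor 3 equivalents of AgOTf and 1.0 of p-TolSCl at −78 °C, wait until TLC shows it gone, then add 0.9 equivalent of lipid and warm to −20 °C, checking that it stays dissolved. With sugar acceptors this can restore about 70%. If it gives you more product of the correct mass, with the thioester intact, use it for all three lipids and then run your triplicates.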